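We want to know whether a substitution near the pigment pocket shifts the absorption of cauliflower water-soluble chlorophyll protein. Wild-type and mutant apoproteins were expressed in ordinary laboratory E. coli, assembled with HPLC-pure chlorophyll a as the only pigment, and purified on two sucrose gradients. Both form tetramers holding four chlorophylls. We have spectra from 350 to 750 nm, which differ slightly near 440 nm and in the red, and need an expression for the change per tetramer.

An absorption spectrum sums the contributions of every pigment in the light path, however firmly each is attached. After baseline correction, we can write

A(λ) = c × l × [E(λ) + x × K(λ)],

where c is the concentration of complex, l is the path length, E is the complex's extinction coefficient, and x counts loose carotenoids per complex, each with extinction coefficient K.

First remove the unknown concentration. Carotenoids absorb very little between 550 and 750 nm, so the area over that interval is approximately Q = c × l × N × q. Here N is the chlorophyll count and q is the integrated extinction per chlorophyll, taken as unchanged by a small shift. Define

S(λ) = N × A(λ)/Q = [E(λ) + x × K(λ)]/q.

Subtracting wild type from mutant then gives

ΔS(λ) = [ΔE(λ) + Δx × K(λ)]/q.

Scaling has removed concentration but left the term in Δx. This matters for photosystems extracted from membranes, which can retain unequal amounts of loose carotenoid after two gradients and so show a false mutation effect at 350–520 nm. For those samples, one runs both through another gentle gradient and trusts only the features that persist.

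These tetramers, however, were assembled with pure chlorophyll a, from protein made in a host that produces no carotenoids. Thus x is zero in both, and ΔS = ΔE/q. Direct subtraction is appropriate, with no extra gradient.

Subtract each buffer blank, integrate each spectrum over 550–750 nm, and calculate S = 4 × A/Q. Take mutant minus wild type, and compare the result with the variation between independent wild-type assemblies. A shifted band gives neighboring positive and negative lobes, with the positive lobe on the side toward which it moved. If the feature near 440 nm exceeds that variation, read it as a change in chlorophyll's Soret band.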